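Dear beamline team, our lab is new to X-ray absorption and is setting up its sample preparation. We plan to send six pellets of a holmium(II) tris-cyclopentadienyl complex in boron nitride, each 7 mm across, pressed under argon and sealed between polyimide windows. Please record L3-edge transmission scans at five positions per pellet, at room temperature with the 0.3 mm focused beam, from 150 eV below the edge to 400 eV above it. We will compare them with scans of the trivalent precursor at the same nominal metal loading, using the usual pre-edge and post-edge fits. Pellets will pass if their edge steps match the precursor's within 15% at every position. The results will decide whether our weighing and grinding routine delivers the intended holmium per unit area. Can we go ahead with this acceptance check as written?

What does this check need to measure? I need holmium per unit area, and the transmission edge step is proportional to that. Boron nitride and polyimide contribute smooth backgrounds that the fits remove.

Could oxidation spoil it? Holmium(II) is very reactive, and it might decay at room temperature or if air crosses the windows. But the holmium would stay in the pellet. Oxidation shifts the edge and changes the white line while leaving the step essentially unchanged, so the loading test survives, although passing says nothing about valence.

Is a trivalent reference fair, then? I think so, because the metal loadings are matched and 400 eV allows a post-edge fit well beyond the strongest chemical differences. With L3 near 8,071 eV, the scan ends at 8,071 + 400 = 8,471 eV, comfortably below L2 near 8,918 eV.

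Could the small beam mislead me? A 0.3 mm spot is sensitive to clumps and thin patches, but those are faults you want to detect. Five positions cannot map a whole pellet, yet requiring every position to pass across six pellets is a reasonable test of the routine. Beam damage, like oxidation, should leave the metal in place.

What if the precursor pellet is itself wrongly loaded? If it comes from the same new routine, a shared weighing error or transfer loss could cancel in the comparison. Nothing stated excludes that risk, but I can test it without another scan.

So would I go ahead? Yes, with the measurements as written and one precaution: confirm that the precursor's step agrees with the value calculated from the intended holmium mass per area and the tabulated absorption jump. I am confident that the check suits your purpose, and I expect well-prepared pellets to pass even if some holmium has oxidised.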